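# Taxa seen only after sorting can lead to real binders

When you sort a microbial community for binding and sequence the positive fraction, some taxa can appear that were undetected in the input. In human feces sorted with the soluble lectins MGL or langerin, some such 16S variants recur across donors and can look like contaminants. Yet cultured strains matching them can bind specifically. A strain of *Aquamicrobium defluvii*, from a genus known from sewage sludge, binds both lectins, and a strain of the nasal commensal *Corynebacterium accolens* binds langerin. The usual clean-up, discarding everything missing from the input, loses these leads.

Why these variants appear is uncertain. Besides undergoing selection, sorted samples meet staining reagents and the sorter, and probably hold fewer cells. One possible explanation is that lectin selection lifts rare binding cells, whether residents or contaminants, above the detection limit. Alternatively, stray cells or DNA enter every sort, and the matching strains bind by coincidence.

Leave these variants out of enrichment scores, because the ratio has no measured denominator. List separately those that recur in positive fractions across donors. To check them, sequence equal event numbers from the positive and negative gates of one stained sample, plus a no-sample blank taken through staining and sorting. Prioritize variants concentrated in the positive gate. Similar levels in both gates mean that recurrence says nothing about binding. Presence in the blank points to an outside source, whether or not the organism binds.

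Test every species matching a chosen variant in pure culture, because one variant can match both a binder and a non-binder. Stain with lectin at 25 µg/mL and over 0–50 µg/mL in buffer containing 2 mM CaCl₂, and read by flow cytometry. Require blocking by competing sugar (100 mM GalNAc for MGL, 20 µg/mL mannan for langerin) and, separately, by 10 mM EGTA. Report the detected variant and the tested strain as distinct findings, since a 16S match does not show that this species was in the sort. A negative result doesn't rule out binding by the sorted cells, because surface glycans can vary with strain and growth conditions.

Don't assume that most discarded taxa bind, and check first with other lectins, cell-bound receptors, body sites or patient samples. The usual filter is still right when you only want to describe abundant residents. The usual suspicion also stands when you ask what lives in the donor, because binding says nothing about origin.

When the aim is to find binders, keep recurring variants unscored and test them in culture, however unlikely their habitat looks.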